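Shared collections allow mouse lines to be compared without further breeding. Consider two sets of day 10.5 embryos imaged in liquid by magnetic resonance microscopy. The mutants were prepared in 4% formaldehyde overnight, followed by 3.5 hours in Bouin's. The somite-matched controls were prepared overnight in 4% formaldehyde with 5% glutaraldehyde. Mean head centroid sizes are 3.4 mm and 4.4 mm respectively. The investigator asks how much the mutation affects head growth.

A direct comparison confounds genotype with fixative. Bouin's can shrink such heads by about a quarter in linear terms, whereas the glutaraldehyde mixture removes only around a twentieth. These changes precede imaging, so they carry over to any instrument. Applying one standard allowance to both groups leaves their ratio just as biased.

Instead, divide each centroid size directly by the fraction its preparation retains. For the mutants, 3.4 / 0.735 gives about 4.6 mm. For the controls, 4.4 / 0.95 also gives about 4.6 mm. Fixation alone could therefore explain the apparent growth defect. Present the observed sizes and factors beside these estimates, and treat shape differences cautiously, because scaling does not undo distortion.

These divisors rest on little evidence and are not reproduced everywhere, so they cannot establish that the lines are equal. To check them, split fresh litters between the two preparations and count tail somites. Photograph each embryo under liquid in a consistent position before and after treatment. Using the same landmarks throughout, take the treated mean over the fresh mean as each preparation's divisor.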